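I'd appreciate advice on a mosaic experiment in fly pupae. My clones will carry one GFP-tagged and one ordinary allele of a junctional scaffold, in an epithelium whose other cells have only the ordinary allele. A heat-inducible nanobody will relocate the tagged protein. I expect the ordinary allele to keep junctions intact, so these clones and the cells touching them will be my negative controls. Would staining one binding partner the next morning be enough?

No, because both controls could respond and look settled by morning. Sequestering tagged Dishevelled in the wing sends Prickle into the cytoplasm even with untagged protein present, and distal neighbors lose junctional Prickle too. Abrupt removal could weaken a complex held together by many contacts, or the release could need heat together with scaffold loss. Nulls lack the release, and following cleavage it subsides within an hour.

To find out whether your scaffold does this, drive the nanobody straight from the heat-shock promoter for two hours at 38°C, and no longer, or the pupae die. Fix immediately and one hour afterward. Stain several partners at each time, including unheated, heat-only and nanobody-without-target animals.

Place an identical circle in each cell's cytoplasm, avoiding membranes. Work from inside the clone outward, separately on every side, and average each position per animal.

Accept the ordinary allele as protective only if the partners stay put. If adjacent cells change, move your negative controls past the last affected row or into separate pupae.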